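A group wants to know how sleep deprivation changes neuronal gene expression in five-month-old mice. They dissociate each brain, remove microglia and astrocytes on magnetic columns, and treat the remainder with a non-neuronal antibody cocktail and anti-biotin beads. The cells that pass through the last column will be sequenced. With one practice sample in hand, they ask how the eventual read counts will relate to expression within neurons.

Every insufficiently labeled cell passes through, so a gene's signal is (1 − f)N + fC, where N is neuronal expression, C is contaminant expression and f is the contaminants' RNA share. Changing f alone therefore mimics regulation.

Purity can exceed 90%, but laboratories' results conflict, so check Cldn5 (endothelium) and Olig2 (oligodendrocytes) against Map2. To shrink f, supplement the anti-biotin beads with 10 µL of CD31 MicroBeads if endothelium persists, or try prior anti-O4 depletion for oligodendrocytes. Then remeasure.

Total RNA scales with cell recovery, which varies twentyfold or more. Quantify it, and use low-input libraries throughout if it is below approximately 100 ng.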